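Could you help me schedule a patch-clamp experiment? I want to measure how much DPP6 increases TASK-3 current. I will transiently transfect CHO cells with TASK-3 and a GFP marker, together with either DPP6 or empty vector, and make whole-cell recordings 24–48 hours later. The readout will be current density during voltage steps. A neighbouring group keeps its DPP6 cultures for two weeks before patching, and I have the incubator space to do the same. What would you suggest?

Most people would transfect, wait a day or two and patch the green cells, and that is the right approach here.

A two-week wait matters when DPP6 is knocked down in cultured mouse cerebellar granule neurons. Those cells are still changing electrically at 8–10 days, and recording then gives a much smaller effect on resting conductance than recording at about two weeks. You are adding the protein to a cell line, so your experiment involves neither a knockdown nor a developing neuronal culture. DPP6 clearly increases TASK-3 current in CHO cells on an ordinary transfection schedule. Waiting a fortnight would only let transient expression fade as the cells divide.

I would proceed as follows.

1. Plate cells from the same passage for both conditions. Use equal amounts of TASK-3 and GFP plasmid, and balance the DPP6 plasmid with empty vector so that total DNA is constant.
2. Include a dish without TASK-3 to measure background current.
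3. At 24–48 hours, choose isolated, healthy fluorescent cells. Alternate between conditions so that time since transfection is matched, and have someone code the dishes if possible.
4. Apply identical voltage steps in identical solutions. Monitor and compensate series resistance, since large currents produce voltage errors, and set your exclusion limits beforehand.
5. Divide each cell's current at a chosen voltage by its capacitance. Subtract the mean background density, then divide the mean with DPP6 by the mean with empty vector to obtain the fold increase.
6. Repeat with several independent transfections, and report the ratio with its uncertainty across them.

This gives you the size of the enhancement in CHO cells, which is what you set out to measure. Book the rig for the first and second days after transfection.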